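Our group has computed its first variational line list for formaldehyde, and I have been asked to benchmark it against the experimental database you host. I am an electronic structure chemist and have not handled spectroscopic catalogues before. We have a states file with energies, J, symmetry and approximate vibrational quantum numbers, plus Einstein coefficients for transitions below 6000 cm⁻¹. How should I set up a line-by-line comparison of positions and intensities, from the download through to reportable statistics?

Match energy levels first, then pair transitions through those levels, since matching by nearest frequency fails in dense spectra. I am assuming HITRAN-format data.

1. Download the main isotopologue (molecule 20, isotopologue 1) using HITRANonline or the HAPI Python package. Keep uncertainty and reference codes, because many entries are calculated, and record the release. Expect large gaps in coverage.

2. Obtain upper energies by adding each position to its lower-state energy. Before averaging, check that lines with the same upper label agree, since a catalogue can have the right position but the wrong upper J. Look up any large outliers in the cited source list by lower state, position and intensity, and correct wrong labels, keeping the originals.

3. Derive total symmetry from the vibrational symmetry, Ka and Kc, checking axis conventions because B1 and B2 may be swapped.

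4. Match levels one-to-one within each J and symmetry block, working upward from low J. Start with a window of about 5 cm⁻¹ for an unrefined surface, using vibrational labels as tie-breakers.

5. Convert your Einstein coefficients to intensities at 296 K in cm/molecule, for example with ExoCross. Use ortho and para spin weights of 3 and 1, the matching partition function (about 2845), and HITRAN's abundance factor of 0.9862.

6. Report matched, unmatched and any relabelled counts, mean and RMS position residuals, and the median and spread of intensity ratios for each band, stating all cutoffs.

Plot residuals against J for each Ka, since sudden jumps expose mismatches or resonances. For strongly mixed bands, particularly around 2700 to 3000 cm⁻¹, compare summed intensities too.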